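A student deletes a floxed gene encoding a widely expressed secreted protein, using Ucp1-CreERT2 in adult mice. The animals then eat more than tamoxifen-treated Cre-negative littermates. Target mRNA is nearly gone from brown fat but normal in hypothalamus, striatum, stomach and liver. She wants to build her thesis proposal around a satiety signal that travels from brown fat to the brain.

Question 1. Do these data identify brown fat as the source of the signal?

Answer. They do not yet. This driver can recombine in a small fraction of cells in the choroid plexus, which secretes proteins into cerebrospinal fluid. Normal hypothalamus and striatum cannot clear that site. The evidence for this recombination is sparse and qualitative, so she needs to check her own animals.

Question 2. Would more qPCR settle it?

Answer. Extra organs leave undissected structures untested, and whole-brain RNA dilutes local loss. If recombined cells supplied a fraction f of the transcript, complete loss shifts the result by −log2(1 − f) cycles, only 0.03 when f is 2%.

Question 3. What should her first aim be?

Answer. She should cross the driver to Rosa26-tdTomato, matching age, tamoxifen schedule and temperature, with Cre-negative and uninduced controls. She should survey organs broadly, section the ventricles with the plexus intact, and test each labeled site for her own recombined allele. If the plexus normally expresses the gene and shows deletion, she needs an independent driver or local deletion in brown fat. Until then, her proposal should name the plexus as a known, unexamined site.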